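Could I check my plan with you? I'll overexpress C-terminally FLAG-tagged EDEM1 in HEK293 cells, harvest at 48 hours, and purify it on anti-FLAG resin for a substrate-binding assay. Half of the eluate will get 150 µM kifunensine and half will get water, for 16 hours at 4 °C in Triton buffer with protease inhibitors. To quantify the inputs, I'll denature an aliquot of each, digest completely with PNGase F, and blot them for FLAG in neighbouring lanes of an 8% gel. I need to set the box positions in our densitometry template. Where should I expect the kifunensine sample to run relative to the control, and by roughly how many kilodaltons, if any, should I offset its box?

Start with what could make the two halves differ in mass. Kifunensine inhibits class I mannosidases, which trim mannose from N-linked glycans. In living cells, it leaves glycoproteins with larger glycans, so they can run slightly more slowly. Your cells never see the drug, however, and both halves come from one eluate, so they begin with identical glycans.

They could still diverge in the tube. EDEM1 is a glycoprotein with weak mannosidase activity of its own, and other mannosidases might copurify, so the control could lose some mannose while the treated half is protected. That should be slow at 4 °C. More decisively, PNGase F removes each N-glycan whole, whether trimmed or not. Complete digestion therefore leaves the same polypeptide in both lanes, with the same formerly glycosylated asparagines converted to aspartate.

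Could anything else survive that treatment? Kifunensine binds noncovalently and comes off on denaturation, and at about 0.23 kDa it would be invisible on this gel anyway. A bound inhibitor can sometimes protect a protein from clipping, but the cold and your protease inhibitors make a difference of that kind unlikely. Any variation in signal sequence processing or other modifications arose in the cells, so if it produces a doublet, both lanes should share it.

Expect the kifunensine sample to run level with the control, at roughly 70 to 75 kDa. Set the offset to 0 kDa and use identically sized boxes at the same height in both lanes. I am very confident that there will be no resolvable shift.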